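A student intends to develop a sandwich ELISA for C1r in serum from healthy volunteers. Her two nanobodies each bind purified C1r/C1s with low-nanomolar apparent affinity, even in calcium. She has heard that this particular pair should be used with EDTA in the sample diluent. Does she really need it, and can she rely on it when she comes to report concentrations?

Question 1. What happens if she leaves the EDTA out?

She gets a false negative. This pair does not detect C1r in untreated serum, and she could end up discarding two useful reagents. Their binding data describe each nanobody alone with purified C1r/C1s, whereas the assay needs both to bind in serum. There, C1r belongs to the calcium-dependent C1 complex, which also contains C1q. That assembly probably keeps C1r from the pair until EDTA dismantles it, although EDTA might instead relieve another serum interference that needs calcium or magnesium.

Question 2. How far can she depend on the remedy?

For detection with these two nanobodies, it works. Serum at 1:100 with 5 mM EDTA gives a signal, EDTA plasma at 1:100 gives a comparable one, and the assay finds no C1r in C1r-depleted serum. Getting a signal does not show that all the C1r is being counted, so concentrations require further validation. A replacement nanobody would need its own check, since the requirement need not carry over. EDTA is also unsuitable for measuring intact C1 or its activity, because the complex needs calcium.

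Question 3. What should she do at the bench?

She should begin with one plate holding duplicates of serum at 1:100, C1r-depleted serum at the same dilution and a non-saturating amount of purified C1r. Each goes into PBS-based diluent with and without 5 mM EDTA. This lets her confirm that EDTA raises the serum signal while depleted serum stays near blank and purified C1r is still detected. Next she should spike serum with known amounts of C1r to check recovery, and verify that serial dilutions agree after correction for dilution. With those checks passed, she should assay the volunteers' sera at 1:100 with 5 mM EDTA, putting identically treated depleted serum on every plate.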